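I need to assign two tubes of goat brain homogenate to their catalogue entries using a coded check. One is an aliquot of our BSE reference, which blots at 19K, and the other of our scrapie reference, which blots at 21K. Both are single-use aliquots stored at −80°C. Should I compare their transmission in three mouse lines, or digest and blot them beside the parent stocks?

Repeated thawing would be the usual worry, but these are single-use aliquots.

I would be naming things by one marker, which fails when a new setting introduces other bearers. That happens in sex-reversing mouse gonads, where supporting-like cells satisfy the staining rule for granulosa cells. With prions, the recipient can change the pattern. Scrapie can emerge as 19K, and goat BSE as 21K in one line but not another with identical PrP. Bioassays therefore need individual blots and BSE's relatively poor transmission in VRQ mice.

My tubes, however, involve no recipient and no unknown isolate. Each holds the very material whose band is already known, and there are only two candidates. I will run the ordinary blot beside the parent stocks, and assign 19K to BSE and 21K to scrapie.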